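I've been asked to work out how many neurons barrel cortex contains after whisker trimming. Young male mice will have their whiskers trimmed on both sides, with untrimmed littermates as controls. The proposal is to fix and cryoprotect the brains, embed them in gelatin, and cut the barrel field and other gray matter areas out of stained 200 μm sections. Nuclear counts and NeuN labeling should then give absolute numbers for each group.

My neuron number will be total cells times the NeuN fraction, so it depends on getting the total right. Areas dissected like this collectively come up about a quarter to a third short of the opposite cortex taken whole. I could miss that completely by looking only at barrel fields.

I'll therefore reserve an uncut hemisphere from every mouse and count its cortex, with the same edges and white matter handling. On the cut side I need all the cortical areas, so that I have a sum to compare.

In a few pairs I'll also count the white matter and offcuts lying inside the intact outline. If including them removes the gap, I'll adjust only for overlooked gray matter. No gap means no adjustment.

For a consistent leftover gap, I'll start with F = intact count / summed count of matching sectioned tissue. F can't fix loss that falls selectively on neurons or the barrel field. I'll apply it mouse by mouse before comparing trimmed and control means, and show the raw counts and factors too.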